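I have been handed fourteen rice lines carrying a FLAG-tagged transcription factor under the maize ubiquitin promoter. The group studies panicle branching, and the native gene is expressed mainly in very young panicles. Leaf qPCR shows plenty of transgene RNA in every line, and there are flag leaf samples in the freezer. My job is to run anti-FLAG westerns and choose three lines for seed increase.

The frozen leaves are tempting, but the promoter only ensures transcription. Leaves may destroy this factor through the proteasome while young panicles, where it normally works, accumulate it. I will first blot young panicles beside leaves, with nontransgenic samples of both, then rank all lines at one stage in whichever tissue works.

Where I find RNA without protein, I will give living leaf protoplasts 50 µM MG132 or DMSO alone and extract at zero, two and four hours. A band only with MG132 suggests turnover. Adding inhibitor to the frozen samples cannot restore protein already lost.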